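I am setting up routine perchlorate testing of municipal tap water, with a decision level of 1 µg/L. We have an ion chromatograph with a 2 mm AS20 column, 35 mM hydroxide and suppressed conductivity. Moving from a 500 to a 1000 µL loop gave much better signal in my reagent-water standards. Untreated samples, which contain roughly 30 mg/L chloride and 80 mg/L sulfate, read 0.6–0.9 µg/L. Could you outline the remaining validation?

Reconsider the loop first. It also loads more chloride and sulfate, whose tail makes perchlorate hard to integrate. You could lose a third to a half near 1 µg/L despite excellent precision, so treat those samples as possible exceedances. Experience differs between laboratories, which makes your own recovery check essential.

1. Spike comparable perchlorate-free water at 1 and 5 µg/L, and inject 500, 750 and 1000 µL.
2. Divide each response by that of the matching reagent-water standard. Select a sufficiently sensitive volume giving 85–115%. Give the low spike priority, since the high one understates the loss.
3. If every volume fails, use barium/silver/hydrogen-form cartridges. Rinse with 15 mL of water, load at no more than 2 mL/min and discard the first 6 mL. Add calcium chloride if calcium is low or unknown.
4. Process blanks and low spikes identically, and require resolution of at least 1.3. Reporting below about 1.5 µg/L after cleanup needs its own validation.
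5. Verify borderline samples by mass spectrometry or matrix-matched calibration.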